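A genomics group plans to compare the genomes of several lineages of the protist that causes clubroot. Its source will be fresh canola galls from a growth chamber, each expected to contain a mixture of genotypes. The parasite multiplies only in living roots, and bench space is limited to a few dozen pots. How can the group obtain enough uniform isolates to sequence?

Begin with how the spores are packaged. A gall consists of host cells, and a spore-filled cell holds about 1,000–9,000. Grinding pools these packets. Taking one spore avoids pooling, but such inoculations can fail most of the time.

Now consider one packet. If its spores sampled the gall at random and all contributed offspring, the isolate would be as mixed as its parent. Yet with Alberta strains, it usually has about 1% mixed SNP calls or less, even from a parent above 90%. Diversity must narrow somewhere, most likely through one genotype dominating each cell, though possibly during seedling infection. About nine in ten attempts establish, probably thanks to the dose.

The method follows. Release cells with cellulase and pectolyase, wash each intact cell free of loose spores, break it with beads, and inoculate one pot of susceptible seedlings. Before scaling up with strains from elsewhere, compare establishment and purity against single spores and equal numbers of bulk spores. Since occasional isolates stay mixed, the group should start with cells and sequence those showing one allele at markers mixed in the parent.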